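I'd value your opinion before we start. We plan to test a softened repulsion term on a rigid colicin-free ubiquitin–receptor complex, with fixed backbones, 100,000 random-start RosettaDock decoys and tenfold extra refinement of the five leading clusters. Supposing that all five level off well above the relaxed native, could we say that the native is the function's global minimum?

You could say only that it beats those five. You would be measuring depth carefully in a few places and drawing a conclusion about everywhere. Local optimisation levels off at the bottom of whichever valley it entered, however many lower valleys lie elsewhere.

Your native was given its valley. Softer repulsion might favour an overpacked interface that no start approached, and you would endorse the function without ever seeing it.

Even 100,000 standard decoys can leave a deeper false funnel undiscovered, and neither that plateau nor agreeing half-runs rules one out. Generate rivals with four independent, three-temperature replica-exchange simulations, checking that the partners repeatedly separate and rebind. Drop the hottest level and interchain scores above +10, and refine all remaining poses like the native. If the simulations converge and the native is still clearly lowest, report a provisional pass.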